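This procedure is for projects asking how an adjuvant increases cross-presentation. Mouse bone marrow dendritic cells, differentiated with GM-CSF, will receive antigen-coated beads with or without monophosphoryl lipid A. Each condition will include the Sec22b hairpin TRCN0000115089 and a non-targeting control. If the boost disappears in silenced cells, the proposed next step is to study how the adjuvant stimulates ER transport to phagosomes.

The tempting move is to pursue ER transport immediately. Do these things first.

1. Co-stain Sec22b with IRAP and with syntaxin 6 in every condition. This hairpin nearly eliminates peripheral staining for these storage endosome markers here, while sparing TAP and LAMP.
2. Use one unsaturated confocal setup throughout, so intensities are comparable.
3. Plot both markers against each cell's remaining Sec22b. Strong loss flags a possible alternative cause, since IRAP deficiency alone quickens phagosome maturation and compromises cross-presentation.
4. Record the boost as hairpin-sensitive. Assign the adjuvant an ER mechanism only once other evidence supports it.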